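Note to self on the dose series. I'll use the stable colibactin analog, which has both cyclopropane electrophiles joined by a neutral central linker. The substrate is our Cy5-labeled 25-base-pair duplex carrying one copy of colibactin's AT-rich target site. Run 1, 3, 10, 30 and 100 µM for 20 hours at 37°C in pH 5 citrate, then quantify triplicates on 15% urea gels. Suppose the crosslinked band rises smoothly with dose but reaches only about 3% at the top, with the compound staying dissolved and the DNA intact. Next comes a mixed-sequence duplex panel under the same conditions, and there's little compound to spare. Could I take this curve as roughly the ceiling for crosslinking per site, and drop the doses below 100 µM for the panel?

A ceiling would show up as a plateau, and our curve is still rising at 100 µM. So let's ask what limits that 3%. The compound stays dissolved, which argues against precipitation, and pH 5 favors activation of these cyclopropanes. A 25-base-pair duplex should normally stay paired at 37°C with reasonable salt, so melting is an unlikely explanation.

The compound must next find the minor groove. Natural colibactin's preference for this narrow, electronegative AT-rich site probably owes something to a positively charged center, which our analog lacks. We therefore cannot assume this is the analog's best site, and a mixed sequence might do better. Once bound, it can alkylate one strand and never reach the other, leaving a monoadduct that runs near the free strand.

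Even a finished crosslink may not reach the gel. Adenines alkylated at N3 depurinate readily, and we give them 20 warm, acidic hours, perhaps followed by heating before loading. Losing either adenine releases the strands. Intact DNA argues against extensive cleavage, but an uncleaved abasic strand still runs at essentially full length. Our 3% thus measures surviving crosslinks, and there is a risk that appreciably more formed.

Would dropping doses save much? At equal volumes, the four lower doses total 44 parts against 100 for the top dose, so we would save about 31%. Keeping 10 µM alone adds just a tenth to the cost of the top dose. It may be blank on weak substrates, but it would help us rank any duplex that reacts strongly or takes multiple hits at 100 µM.

I am confident we should not call this a per-site ceiling, though I can't predict that any panel member will beat it. Let's run the panel at 10 and 100 µM and drop the other doses. Beforehand, we should split one existing top-dose reaction, loading half without heat and treating half with hot piperidine, with untreated DNA alongside, to see whether the band hides substantial alkylation.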